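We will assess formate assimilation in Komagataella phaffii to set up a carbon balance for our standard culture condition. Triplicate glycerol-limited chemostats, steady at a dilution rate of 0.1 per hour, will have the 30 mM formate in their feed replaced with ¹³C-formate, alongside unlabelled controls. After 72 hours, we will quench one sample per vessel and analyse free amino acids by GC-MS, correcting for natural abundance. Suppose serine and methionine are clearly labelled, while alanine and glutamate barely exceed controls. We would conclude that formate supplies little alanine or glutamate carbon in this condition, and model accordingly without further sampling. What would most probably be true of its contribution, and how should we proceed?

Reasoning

My first question is whether alanine and glutamate could simply be slow to label. At 0.1 per hour, 72 hours is 7.2 residence times, leaving less than 0.1 percent of the original material. Free amino acids should have turned over at least that thoroughly, even allowing for vacuolar storage. Because formate was already in the feed, the isotope switch also requires no new adaptation. A later sample should tell you the same thing.

Could the tracer have failed to reach metabolism? Labelled serine and methionine rule that out, and they are just where formate entering the folate pool should appear. Substantial onward flow from serine to pyruvate would label alanine, and then glutamate through the TCA cycle. With glycerol supplying plenty of unlabelled pyruvate, weak labelling of both is the natural result.

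Much of the consumed formate may instead be oxidised by formate dehydrogenase, yielding NADH and carbon dioxide. Some of that carbon dioxide can be refixed by pyruvate carboxylase, which could explain a slight excess in glutamate without altering your conclusion. Compartmentation is also a small concern, since you are measuring the amino acids themselves after prolonged labelling. The unlabelled controls and natural abundance correction establish the baseline, and three steady vessels make one sample each reasonable.

Formate most probably does supply very little alanine or glutamate carbon under this condition, while contributing one-carbon units to serine and methionine. I am confident in that reading. Go ahead and model it as planned, using the small measured enrichments, without further sampling.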